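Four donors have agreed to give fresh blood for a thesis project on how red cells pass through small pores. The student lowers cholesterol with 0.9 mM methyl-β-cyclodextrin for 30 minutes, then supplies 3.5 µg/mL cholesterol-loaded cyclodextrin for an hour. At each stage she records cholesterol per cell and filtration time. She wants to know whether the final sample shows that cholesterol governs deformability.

Start with what an extract contains. If a cell has r rim domains holding an average amount a of cholesterol, c central domains holding b each, and an amount u outside domains, then

Q = ra + cb + u.

Depletion drives r and c towards zero. Add-back can restore Q through the last two terms alone, leaving the rim empty and filtration impaired. Equal Q therefore does not imply an equivalent membrane. Total probe fluorescence has a similar weakness, since binding occurs without domains. She must count r and c directly, using the visible face as her sample.

1. Obtain Q from washed-cell extracts at all three stages for each donor, checking for overshoot. Avoid cold storage, which itself removes domains.
2. Make the counts observable with the cholesterol-binding probe mCherry-D4. Prepare it with 1 mg/mL albumin and pellet aggregates for 10 minutes at 20,000 g. Filipin would distort the cells.
3. Incubate suspended live cells with 0.55 µM probe at 20 °C for 25 minutes, then rinse gently.
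4. Settle them on poly-L-lysine for four minutes, renew the medium, let them spread for four more, and image confocally at once. Counts depend on temperature and spreading, so fix both.
5. Identify central domains in another attached aliquot using BODIPY-sphingomyelin, 0.75 µM for 15 minutes.
6. Score r and c, verifying locations on unspread cells in uncoated chambers. Rim domains should be present initially and disappear on depletion.
7. Calculate n = r + c and, where domains exist, p = r/n.

Complete repletion requires Q, n and p all to regain starting values. Lacking an established cutoff, she should predefine margins from untreated replicate scatter.

If only Q and central domains recover, slow filtration leaves cholesterol's role open. Given normal haemolysis, volume and shape, that sample distinguishes quantity from arrangement, without proving that rim domains control deformability. This behaviour rests on little evidence, and the probe may influence position. Other loading regimens could behave differently, which the same counts would reveal.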